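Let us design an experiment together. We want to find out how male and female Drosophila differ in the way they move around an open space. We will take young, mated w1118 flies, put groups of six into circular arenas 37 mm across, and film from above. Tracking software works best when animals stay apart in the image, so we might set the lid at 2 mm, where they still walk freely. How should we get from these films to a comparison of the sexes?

A quick analysis would credit the whole male-female gap to sex, when the lid can have helped to set its size. At 2 mm, flies walk less straight and spend longer moving in the centre than at 3 mm. Both sexes shift, but relative to normal variation, females shift roughly one and a half times as much. Identical arenas therefore do not protect you. Perhaps body size is responsible, or perhaps the sexes simply respond differently, so do not trust size matching as a cure.

Your most important move is to give both sexes 3 mm of internal height. Do not assume that 2.5 mm is a safe compromise.

What about the identity swaps you wanted to avoid? Put just one sex, genotype and treatment in each arena. Calculate each metric for the flies, average across them, and let the video be your single observation. If the tracker exchanges flies two and five, both still contribute to the same average, which largely survives. You give up individual results, and you should inspect some footage for any metric that depends on which fly meets which.

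Next, draw a circle 3 mm in from the wall, and report the rim and the interior separately. Lump them together and you can miss changes in how long males move in the centre and how they space themselves.

Suppose your equipment demands a lower lid. Then film each sex at that height and at 3 mm, in three independent runs. Match everything else, calibrate each scale, and correct a few videos per height by hand to look for tracking errors. Compare straightness, central moving time and your main metric in their original units. If behaviour or the sex gap changes, find a way to use 3 mm; you have detected an effect without explaining it. If the confidence intervals are wide, film more. If they rule out important changes, keep your lid, remembering that agreement does not prove either height natural.

For today's design, we choose 3 mm, two zones and one observation per video.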